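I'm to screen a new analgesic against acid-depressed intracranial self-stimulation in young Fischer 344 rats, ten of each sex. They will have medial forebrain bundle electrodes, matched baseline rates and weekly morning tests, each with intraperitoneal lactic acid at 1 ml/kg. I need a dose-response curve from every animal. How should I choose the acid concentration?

I'll be challenging two kinds of subject repeatedly, knowing only that they look alike unchallenged. That says little about how hard either will be hit, or how soon it will recover. If I picked a concentration strong enough for males, my females might still be depressed at later tests, spoiling their curves.

Females of this strain can lose as much maximal rate at 1.8% as males do at 5.4%, for unknown reasons. On thin evidence, one 5.4% injection can almost stop them responding, with recovery incomplete two weeks later. Laboratories disagree, so I'll check in a few rats per sex, working upward and keeping 5.4% away from females. I'll choose concentrations that give similar, partial falls in maximal rate, analyse the sexes separately, and retest each rat only once it regains its original baseline.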